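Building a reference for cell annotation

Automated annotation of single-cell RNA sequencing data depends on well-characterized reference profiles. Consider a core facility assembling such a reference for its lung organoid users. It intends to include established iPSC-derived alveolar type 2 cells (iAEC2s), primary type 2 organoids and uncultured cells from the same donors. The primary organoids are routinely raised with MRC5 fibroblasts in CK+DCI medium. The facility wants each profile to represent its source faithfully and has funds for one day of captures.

Each reference population should be grown in conditions that preserve its identity, and for established iAEC2s that means omitting the fibroblasts. A universal coculture protocol would seem to remove a variable. However, a week with MRC5 is enough to depress SFTPC in iAEC2s and move part of the population into a KRT17-positive transitional state. The reference would present those altered cells as typical and exaggerate their distance from primary cells.

Standardize the medium, the confluence and the capture date. Begin the primary cocultures about three weeks before capture. About one week before capture, embed iAEC2s alone in Matrigel at 400 cells/µL. The delay accommodates their faster growth and limits the rise in KRT8 and KRT17 that accompanies prolonged culture. Give both CK+DCI every second day. Collect live epithelial cells without selecting for SFTPC, and label any transitional cluster separately.

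List feeders and culture length in the metadata, since both contribute to differences between profiles. Whether other lines and fibroblasts behave alike is uncertain. A seven-day pilot with and without feeders, read out by SFTPC and KRT17, tests the local combination.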